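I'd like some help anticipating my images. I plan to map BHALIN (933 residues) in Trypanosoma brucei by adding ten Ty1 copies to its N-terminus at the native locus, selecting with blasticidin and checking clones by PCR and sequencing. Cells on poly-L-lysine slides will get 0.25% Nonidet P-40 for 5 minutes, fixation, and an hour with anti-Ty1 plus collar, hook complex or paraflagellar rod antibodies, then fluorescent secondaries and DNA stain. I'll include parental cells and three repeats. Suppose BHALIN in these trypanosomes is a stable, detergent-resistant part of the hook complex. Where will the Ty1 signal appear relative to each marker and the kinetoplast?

The first consideration is whether the tag could misdirect the protein. Ten Ty1 copies add roughly 12–15 kDa to about 103 kDa. Such a flexible extension would matter if BHALIN needed a free N-terminus for targeting or binding, but nothing given suggests this, and cytoskeletal proteins commonly tolerate it. Expression from the native locus is also unlikely to swamp binding sites, and an untagged allele should normally remain. Mislocalisation is therefore unlikely, although normal growth and marker patterns are worth confirming.

Extraction comes next. Nonidet P-40 at 0.25% is roughly 4 mM, more than ten times its critical micelle concentration, so five minutes is ample to remove membranes and soluble protein. A stable hook component will remain, as should the kinetoplast, which is tethered to the basal bodies.

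Resolution sets the tighter limit. The hook complex is roughly 2 µm long, against an optical resolution of about 0.25 µm and an antibody displacement of about 0.02 µm. Its outline should be visible, but the closely apposed collar will partly merge with it. Distinguishing the channels also requires marker antibodies of a different species or isotype from the usually mouse anti-Ty1.

The Ty1 signal should therefore form a small hook or elongated comma at the neck of the flagellar pocket, roughly 1–2 µm anterior to the kinetoplast and separate from it. It should overlap the hook complex marker extensively, though not necessarily along its entire length. Its curved end should sit against and just distal to the collar, with partial apparent overlap, and its shank should run anteriorly beside the flagellum. It should lie at or just before the proximal start of the paraflagellar rod, perhaps flanking it briefly, without following its length. Cells early in the cycle should show one structure and dividing cells two, while parental cells should show the markers without a corresponding Ty1 signal.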